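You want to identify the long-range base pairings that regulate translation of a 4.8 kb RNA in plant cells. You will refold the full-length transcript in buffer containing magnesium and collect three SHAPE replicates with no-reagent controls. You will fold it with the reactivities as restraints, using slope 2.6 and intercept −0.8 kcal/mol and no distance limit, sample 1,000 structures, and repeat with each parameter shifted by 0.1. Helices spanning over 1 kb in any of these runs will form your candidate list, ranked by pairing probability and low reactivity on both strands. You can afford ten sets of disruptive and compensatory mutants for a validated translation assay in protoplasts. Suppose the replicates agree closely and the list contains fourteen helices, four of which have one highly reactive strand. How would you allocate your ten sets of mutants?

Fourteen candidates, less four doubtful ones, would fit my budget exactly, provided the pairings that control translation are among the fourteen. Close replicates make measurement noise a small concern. What they reproduce, though, is the average state of a refolded RNA without proteins or ribosomes. Would a regulatory pairing have to be closed in that sample? One that forms briefly, or needs a protein, could be open or paired elsewhere. With my slope and intercept, any reactivity above about 0.36 penalizes pairing, so such a helix could vanish before I ranked anything. All thousand samples carry that penalty, and shifts of 0.1 barely change it. Ranking by low reactivity would then count the same evidence against the survivors a second time.

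I cannot tell how many contacts this hides, but I need candidates that have not passed through that filter. I would fold the sequence again using thermodynamics alone, with no distance limit, and compare the two lists.

Four sets would go to helices found in both folds, three to those found only with SHAPE, and three to those found only without it. That split is a judgment. Within each group I would rank by pairing probability, leaving the four reactive candidates fully eligible, and accept a pairing when the compensatory mutant clearly restores translation relative to both disruptions.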